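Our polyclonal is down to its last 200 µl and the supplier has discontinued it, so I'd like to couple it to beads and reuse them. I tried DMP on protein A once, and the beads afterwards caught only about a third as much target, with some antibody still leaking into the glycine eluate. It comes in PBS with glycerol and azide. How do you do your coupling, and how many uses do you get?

I'd retry protein A with less DMP, testing on 5 to 10 µl of antibody first. The lost activity probably came from DMP modifying binding-site lysines, or from acid elution. Some leakage is normal, because crosslinking is incomplete.

1. Bind about 2 µg of antibody per µl of packed beads for an hour in PBS. Glycerol and azide wash away.
2. Wash twice in 0.2 M sodium borate, pH 9.
3. Split the beads and compare 0, 2, 5 and 10 mM DMP for 30 minutes at room temperature. Use a fresh bottle and dissolve it immediately before use.
4. Quench in 0.2 M ethanolamine, pH 8, for an hour.
5. Strip uncoupled antibody with two brief washes of 0.1 M glycine, pH 2.5, and neutralize immediately. Test half of the uncrosslinked beads unstripped as your benchmark, and neutralize and retest the other half's eluate to check acid tolerance.

Scale up the lowest dose with acceptable leakage. Expect roughly three to five uses, sometimes ten, if you keep elutions brief, never boil the beads, and store them at 4 °C in PBS with azide. Reserve each batch for one sample type to avoid carryover.

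If every dose hurts binding, try hydrazide resin, which couples through the Fc sugars. If acid is the problem, elute with 3.5 M magnesium chloride and desalt.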